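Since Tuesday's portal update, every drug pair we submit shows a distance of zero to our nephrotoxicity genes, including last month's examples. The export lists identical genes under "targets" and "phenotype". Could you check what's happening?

The identical columns point to the likely cause: the same gene list is being used for both inputs. Each target is then its own nearest phenotype gene, so the closest distance is always zero. Since last month's examples also fail, my best bet is that Tuesday's update introduced a field mapping bug, although I can't inspect the portal from here.

Compare the export with your original inputs. If both columns contain your nephrotoxicity genes, the targets are being overwritten. If both contain drug targets, the phenotype list is.

Next, enter one old example by hand in a private browser window, using a fresh form and nonoverlapping gene lists. Its distance should be at least one. If that works, a saved configuration or old upload template is probably being misread, so rebuild it in the current format. If it still returns zero, send the maintainers the job number, inputs and exports from before and after Tuesday.

Set aside all results since the update and rerun them once an old example reproduces. Meanwhile, you can use distances() in igraph on the same interactome, averaging each target's distance to its nearest nephrotoxicity gene and comparing against 1,000 degree-matched random sets. Take the gene lists from your original files, since the new exports carry the error.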